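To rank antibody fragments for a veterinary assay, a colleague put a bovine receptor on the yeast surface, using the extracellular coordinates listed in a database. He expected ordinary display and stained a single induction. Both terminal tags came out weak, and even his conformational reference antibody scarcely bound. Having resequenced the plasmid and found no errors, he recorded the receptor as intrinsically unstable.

That verdict is premature. Database coordinates can include a few hydrophobic membrane-proximal residues beyond the folded domain. Like an unremoved native signal peptide, these can sharply reduce both tags and leave almost no conformational binding, despite a correct sequence. He should delete any such segment, sparing the fold and required epitopes, and induce both versions three times independently. Dividing each original geometric mean by its trimmed counterpart will show what the segment costs. Support comes from just one protein, so this check matters. Instability becomes the likely explanation if binding remains poor afterward.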